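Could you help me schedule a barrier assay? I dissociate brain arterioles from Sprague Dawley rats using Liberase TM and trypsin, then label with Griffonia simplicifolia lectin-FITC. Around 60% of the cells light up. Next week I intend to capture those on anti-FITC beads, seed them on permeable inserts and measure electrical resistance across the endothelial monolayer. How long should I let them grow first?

Change your selection before setting a schedule, because those beads will probably capture smooth muscle. Although this lectin marks mouse brain endothelium, in your kind of rat digest it binds muscle cells and misses CD31-positive endothelium. Extra culture time would not fix that.

1. Co-stain an aliquot with lectin-FITC and anti-CD31-PE, looking for separate populations. Experience elsewhere is mixed, so your own check matters.
2. Sort CD31-positive, CD11b-negative cells for the inserts.
3. Test the lectin fraction for Acta2 and Myh11 enrichment.
4. Begin the assay once the endothelial cultures are confluent and resistance levels off.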